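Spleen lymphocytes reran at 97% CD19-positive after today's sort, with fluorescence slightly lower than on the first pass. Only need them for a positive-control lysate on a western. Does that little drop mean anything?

No, a small drop is normal on a rerun, and 97% CD19-positive is plenty for a positive-control lysate. Some fluorophore bleaches on the first pass and a little antibody comes off in the collection tube, neither of which matters for your western.

Go ahead and wash the cells in cold PBS to remove serum protein, then lyse in RIPA with protease inhibitors at about 100 µL per 5 million cells. Resting B cells contain little protein, so allow roughly 0.5 to 1 million per lane, and freeze the rest in aliquots at −80 °C.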